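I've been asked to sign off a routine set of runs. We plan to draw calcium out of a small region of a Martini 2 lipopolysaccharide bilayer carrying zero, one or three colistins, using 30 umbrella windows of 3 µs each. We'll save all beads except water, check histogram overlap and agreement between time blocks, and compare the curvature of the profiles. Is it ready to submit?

Both checks look only at the restrained quantity, and neither asks whether the material around it still moves. A system that has seized up gives steady statistics just as an equilibrated one does, so passing tells me little about which I have.

Here the thing that can seize is the headgroup layer. In Martini 2, removing calcium can freeze its sugars, ions and water even without peptide, and colistin lowers the depletion needed. I could end up comparing a frozen three-colistin patch with a mobile control and calling the extra curvature tighter binding. The freezing may be a model artifact, though polymyxins also order real lipopolysaccharide, and the thin atomistic evidence points to slightly easier displacement with colistin.

It isn't ready, then. We must keep the water coordinates, since the lipid is slow anyway and water shows arrest best. I'll also add an unbiased, peptide-free run as a baseline. Every window gets separate density maps of calcium, core sugars and headgroup water, averaged over its last microsecond, plus phosphate fluctuations for that period. Wherever maps sharpen and fluctuations drop, we'll mark the profile as frozen, and we'll compare curvature only across a range that is mobile at every loading.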